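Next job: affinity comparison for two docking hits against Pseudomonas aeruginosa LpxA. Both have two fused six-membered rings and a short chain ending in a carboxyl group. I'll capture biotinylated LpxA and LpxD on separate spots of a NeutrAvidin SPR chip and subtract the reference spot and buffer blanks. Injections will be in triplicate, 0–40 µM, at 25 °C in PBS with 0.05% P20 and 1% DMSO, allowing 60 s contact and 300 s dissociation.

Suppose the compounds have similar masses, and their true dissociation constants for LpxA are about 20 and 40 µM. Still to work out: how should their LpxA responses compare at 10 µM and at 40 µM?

I'll start from equilibrium occupancy, C/(C + Kd). Both compounds pass over the same LpxA spot and have similar masses, so their maximum responses should be similar if they occupy the same number of sites. Binding this weak usually equilibrates within seconds, making 60 s contact and 300 s dissociation ample.

Could they form aggregates that stick to the protein and mimic binding? To distort the comparison, aggregates would have to form at or below 40 µM and bind LpxA more than the reference. These are small bicyclic acids, ionised in PBS, and 0.05% P20 further discourages colloids. That makes aggregation unlikely. I would reconsider if responses exceeded the calculated maximum or washed off slowly, though binding to LpxD alone wouldn't indicate stickiness, since the enzymes have related pockets.

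I also wonder about DMSO mismatch, because its bulk signal can rival a small ligand's response. With samples and running buffer matched at 1%, reference subtraction should remove most of it, and routine solvent correction handles the remainder.

So I expect the simple calculation to hold. At 10 µM, occupancies will be about 33% and 20%, giving the tighter compound roughly 1.7 times the response. At 40 µM, they will be about 67% and 50%, narrowing the ratio to roughly 1.3. Neither compound will saturate, so fitted maximum responses will be extrapolations, but the 20 µM binder should give the larger signal at both concentrations.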